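A hasty reader might decide that it makes no difference whether a rubber hand is a left or a right. When it is brushed alongside a person's visible hand, the wrong side does weaken the feeling of owning it. But doubled touch persists, and a questionnaire score combining both sensations can bury the effect.

Trypanosome parasites invite a similar mistake. Given acetate tagged with heavy carbon, they seem to make no fatty acids, probably because the tagged products are lost in a large stock, partly taken from their food. In the first case, and probably the second, an unresponsive portion muffles a responsive one.

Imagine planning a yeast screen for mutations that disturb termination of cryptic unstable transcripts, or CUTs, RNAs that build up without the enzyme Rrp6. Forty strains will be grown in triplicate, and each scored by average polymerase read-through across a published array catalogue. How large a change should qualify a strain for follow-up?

Any threshold depends on whether the score combines like with like, since members that cannot respond pull a mean change towards zero. Doubtful catalogue entries could be the persistent touch, or the untagged fat, causing useful mutants to fall below the line. That needs checking for read-through, but about a fifth of array entries escape confirmation. They dominate the catalogue's apparent gap in DNA packaging at transcript ends, probably through misclassification.

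So retest the list before setting a threshold. Sequence RNA strand by strand from replicate normal and Rrp6-deficient cultures, and confirm entries that rise roughly twofold or more along a sustained stretch. Score confirmed and unconfirmed entries separately, then set the threshold from the confirmed score's variation among control replicates.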